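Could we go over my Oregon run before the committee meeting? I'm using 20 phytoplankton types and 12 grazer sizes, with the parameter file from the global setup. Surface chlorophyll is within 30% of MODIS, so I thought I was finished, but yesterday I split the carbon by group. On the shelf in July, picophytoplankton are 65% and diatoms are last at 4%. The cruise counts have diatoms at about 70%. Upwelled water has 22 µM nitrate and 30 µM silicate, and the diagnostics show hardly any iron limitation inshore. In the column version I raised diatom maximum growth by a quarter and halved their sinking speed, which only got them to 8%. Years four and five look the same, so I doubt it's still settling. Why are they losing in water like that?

Grazing is my bet, since nutrients are ample and faster growth barely helped. Check whether all grazers share one low-prey refuge, which can overprotect picophytoplankton while chlorophyll looks fine.

If so, give each a threshold T = 0.012 V^0.27 mmol C/m³ (V is grazer volume in µm³), replacing its total preference-weighted food F with max(F − T, 0) in the grazing response. Small grazers can then crop picophytoplankton while diatoms accumulate. The scaling is uncertain, so compare coefficients of 0.012 and 0.025 against your current column.

Otherwise, or if diatoms stay scarce, compare July growth and grazing per unit biomass by type, checking in order:

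1. Diatoms are overgrazed. Lower their palatability or raise mortality on large grazers.
2. Picophytoplankton escape control. If their grazers have collapsed, repair the feeding links or reduce predation on those grazers.
3. Global traits handicap diatoms. If they still grow slower than picophytoplankton, revise the size scaling and light parameters.

In the column, separately halve diatom palatability and double grazing on picophytoplankton. If neither helps and growth looks sensible, try prey switching and a small diatom seed population.

Before the meeting, convert the cruise counts to carbon and check that they include picophytoplankton, since that 70% may overstate the gap.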